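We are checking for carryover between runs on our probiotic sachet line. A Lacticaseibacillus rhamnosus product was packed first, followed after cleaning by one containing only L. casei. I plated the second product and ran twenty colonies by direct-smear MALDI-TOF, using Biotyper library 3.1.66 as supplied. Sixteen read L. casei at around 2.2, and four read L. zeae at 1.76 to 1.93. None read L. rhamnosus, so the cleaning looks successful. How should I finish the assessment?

Keep the assessment open, because those four colonies may be the carryover. For directly smeared probiotic isolates on this library, L. zeae at 1.7 to 2.0 most likely means L. rhamnosus. Its thirteen reference spectra do not ensure that it matches itself, so the absence of its name cannot clear the line.

1. Read the ranked matches for every colony. L. casei at around 2.2 is tentatively credible, even with L. zeae close behind. Treat any L. casei call near or below 2.0 as doubtful too.

2. Respot the weak isolates with 70% formic acid, which may give better spectra.

3. Test all four first with L. rhamnosus primers known to exclude L. zeae and L. casei. This is the decisive step. Include L. rhamnosus as the positive control and L. zeae, L. casei and L. paracasei as negatives.

4. If an isolate is negative, verify that its DNA amplifies. Then try L. casei and L. paracasei assays, followed by housekeeping gene or genome sequencing.

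5. Confirm each positive with an independent assay, such as PCR against another target. Sequencing 16S can support L. rhamnosus, but distinguishes L. casei from L. zeae poorly.

6. Compare confirmed names with both product labels. L. rhamnosus in the second product would be consistent with carryover.

7. Check your sampling before claiming absence. Detecting a species that forms a fraction p of colonies with 95% probability takes ln(0.05)/ln(1−p) random picks. That is 59 picks at 5%, so twenty could easily miss it.

8. Run the PCR on pooled plate growth and on the sachet contents. A positive confined to the contents suggests nonculturable or scarce cells.

The evidence for this misidentification is narrow and its cause is unproven. Let it choose your first assay, and base the cleaning decision on confirmed results.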